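One component can do two jobs, so altering it can cause two failures. Some bacterial small RNAs use the same bases to grip two sites on a messenger. Mutating those bases releases both, and a matching repair at just one site can fail, making genuine pairing seem absent.

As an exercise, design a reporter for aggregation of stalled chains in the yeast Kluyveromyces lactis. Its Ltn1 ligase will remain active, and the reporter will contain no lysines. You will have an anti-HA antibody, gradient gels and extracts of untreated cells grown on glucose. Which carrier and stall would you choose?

The solution begins with the missing lysines, because residues discarded for one role take their other roles with them. Ubiquitin attachment matches the first RNA contact, and carrier stability may match the second. Losing both could give another false negative, with aggregation declared absent from this species.

In Saccharomyces cerevisiae, lysine-free GFP stalled at rare arginine codons receives Rqc2's alanine-threonine tails, yet shows no aggregates in plain extracts. It accumulates poorly, possibly owing to misfolding. With no matching repair known, change the design. Take the Protein A ZZ domain, which tolerates arginine in place of every lysine, and stall it with a hammerhead ribozyme. This aggregates conspicuously in S. cerevisiae but needs piloting in K. lactis. Stop-codon versions with and without lysines should be similarly abundant before you interpret any blank lane.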